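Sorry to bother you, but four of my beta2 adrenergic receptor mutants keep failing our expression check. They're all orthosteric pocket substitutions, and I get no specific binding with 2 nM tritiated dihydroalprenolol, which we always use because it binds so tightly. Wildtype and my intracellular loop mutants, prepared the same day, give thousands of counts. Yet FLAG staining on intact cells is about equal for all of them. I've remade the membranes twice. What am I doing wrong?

You're probably doing nothing wrong. Dihydroalprenolol binds in the pocket you mutated, so however tightly it binds wildtype, those four receptors have most likely lost affinity for it, and the normal FLAG staining says they reach the surface. With a wildtype Kd around 0.5 nM, 2 nM occupies about 80% of receptors. A hundredfold loss cuts that to 4%, and faster dissociation during filter washes can remove the rest. Substitutions at Asp113 or Asn312 are particularly damaging to binding of this class of antagonist. I wouldn't remake the membranes again.

Use FLAG as your expression check instead, quantified by flow cytometry or surface ELISA on unpermeabilized cells, with wildtype and mock-transfected controls.

The other possibility is that the mutants reach the surface but are misfolded. The quickest way to tell is a cAMP assay with isoproterenol from about 10 pM to 100 µM, made fresh with ascorbate to limit oxidation. A right-shifted response above mock shows a working receptor with an altered pocket. That mock curve matters, because HEK cells, if you use them, have endogenous beta2 receptors. A flat curve is inconclusive, since the mutation may disrupt agonist binding too. In that case, try a few structurally different agonists such as formoterol, and include weak ones at high concentration, since they may depend less on the residue you changed. Which will work is hard to predict, so run each alongside wildtype and keep the one least affected by the mutation as your positive control.

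If you need affinities, try saturation binding up to 30 to 50 nM with brief, ice-cold washes. Include mock membranes to check background, as the propranolol or alprenolol used to define nonspecific binding may also bind poorly. This can recover a moderate loss, but background will swamp a large one. Tritiated CGP 12177 gives lower background on intact cells, though it uses the same pocket.

If binding remains undetectable, report it that way alongside surface expression and cAMP potency. Titrate the wildtype DNA to match surface levels for those comparisons, because receptor number shifts the EC50. Losing binding while keeping expression is a useful result for a pocket mutant.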